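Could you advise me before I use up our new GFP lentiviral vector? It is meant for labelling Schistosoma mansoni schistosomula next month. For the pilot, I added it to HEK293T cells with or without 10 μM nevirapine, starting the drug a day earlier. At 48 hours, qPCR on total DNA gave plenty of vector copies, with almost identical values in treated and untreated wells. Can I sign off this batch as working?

Do not sign it off yet. Equal signals would be expected in intact schistosomula, where antiretrovirals can leave genuine transduction undiminished and you would rely on heated vector and junction sequencing. Your pilot used HEK293T cells, however, where nevirapine blocks reverse transcription, so the usual reading applies. Your signal probably comes from carried-over plasmid, unless the drug stock is faulty. Treat the vector with DNase, wash the cells thoroughly, and repeat with fresh nevirapine. Accept the signal as transduction once the drug removes most of it.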